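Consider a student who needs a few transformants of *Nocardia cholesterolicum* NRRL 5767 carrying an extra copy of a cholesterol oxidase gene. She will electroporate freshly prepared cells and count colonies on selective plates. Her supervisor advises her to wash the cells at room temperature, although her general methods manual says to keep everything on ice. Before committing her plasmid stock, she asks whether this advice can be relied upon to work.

Ice-cold preparations of this strain give very few transformants, so following the manual could leave her with nothing to pick. Yes, she should follow her supervisor's advice. Fresh NRRL 5767 cells washed at room temperature give many more transformants, and these are exactly the cells she will use. That does not guarantee success with every construct, and a good result is modest. She should expect tens of colonies rather than thousands, even from several micrograms of plasmid.

The procedure is as follows.

1. Grow 100 mL of culture in brain heart infusion containing 1% glycine and 0.25% Tween 80 to an OD600 of about 1.2.
2. Harvest at 2,400 × g and 15 °C for 10 minutes.
3. Wash three times in room-temperature deionized water.
4. Wash once in room-temperature 10% glycerol.
5. Resuspend in 0.75 mL of 10% glycerol and place on ice.
6. Electroporate immediately with several micrograms of plasmid, and pulse a second aliquot without DNA.
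7. Allow recovery, plate on selective medium, count the colonies and confirm several by PCR.

Steps 3 and 4 are where habit is most likely to interfere, so the water and glycerol should be set out on the bench in advance. She should not freeze the preparation for later, because the higher yield is established for fresh cells.

The procedure is better established than its explanation. The two wash temperatures have not been compared side by side, so other features of the preparation may supply part of the gain, which is a good reason to follow the whole recipe. Workers also find that the cells clump less at room temperature, but whether this raises the yield is untested. Temperature might instead affect the envelope, altering DNA uptake or survival of the pulse.

She should therefore wash at room temperature, pulse at once and judge the preparation by its confirmed transformants.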